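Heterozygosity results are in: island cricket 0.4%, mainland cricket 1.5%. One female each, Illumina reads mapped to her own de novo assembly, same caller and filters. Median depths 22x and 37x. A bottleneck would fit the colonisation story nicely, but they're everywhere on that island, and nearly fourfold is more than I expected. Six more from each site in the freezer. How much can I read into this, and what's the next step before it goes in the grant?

I wouldn't claim a bottleneck yet, although abundance today doesn't rule one out. Two artefacts need excluding first.

- Separate assemblies aren't comparable references. If divergent haplotypes assembled separately, reads map to their own allele and the differences go uncalled, so the island female could even be the more heterozygous. Look for an inflated assembly that shrinks sharply without contigs under 1 kb, and half-depth contigs, which could explain her 22x. Check duplicated BUSCOs too, though broken copies may score as fragmented or missing.
- Lower depth loses heterozygous calls, though rarely fourfold. Downsample to match, map both to one purged reference, and compare shared, callable, single-copy autosomal sites.

Run GenomeScope on both read sets today for a reference-free check of heterozygosity and genome size. Then sequence the twelve at 15 to 20x for diversity and runs of homozygosity, since one female might simply be inbred. If the deadline comes first, call the difference preliminary, and include it only if the k-mers agree.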